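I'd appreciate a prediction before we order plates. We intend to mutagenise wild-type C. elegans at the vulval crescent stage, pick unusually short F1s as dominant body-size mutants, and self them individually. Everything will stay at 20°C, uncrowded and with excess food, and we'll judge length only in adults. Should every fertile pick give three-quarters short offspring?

Stunting from hunger is the familiar trap, but your well-fed plates remove it.

There is, however, rather little time between your mutagen and the generation you inspect. Damaged bases sometimes mispair only after several cell cycles, and any that wait until after fertilisation will alter just a portion of the new animal.

A crescent marks L4, so some of your short F1s may have no short offspring at all, probably because the mutation missed their germline. Expect most to transmit and a minority to be wasted picks. The evidence for that moderate loss is thin, whereas the loss from any parents that have slipped into adulthood is clearly severe.

Since you're selecting in the F1, I'd bring the EMS forward to L2, leaving more divisions for mutations to settle in the parent. Use arrested L1s fed for 16–24 hours at 20°C, so that no older animals creep in. Then score each pick's brood. Nearly all should show the trait, usually in about three-quarters of the progeny, and occasionally in all of them when the F1 is homozygous.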